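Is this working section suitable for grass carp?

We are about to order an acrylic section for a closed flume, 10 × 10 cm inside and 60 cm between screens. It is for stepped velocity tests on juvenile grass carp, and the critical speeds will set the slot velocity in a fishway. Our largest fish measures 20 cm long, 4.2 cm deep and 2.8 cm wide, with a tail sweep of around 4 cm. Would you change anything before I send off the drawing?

Yes, make it about 22 cm square and at least 80 cm long. The cross-section matters most.

Your largest carp would block about 9% of the present design. Although that satisfies the usual 10% rule, expect speeds a fifth to a quarter lower than in a roomy section. The likely reasons are that water accelerates unevenly past the body, and that confined fish substitute quicker beats and bursts for wider strokes. This happens even when the walls are well clear of the tail.

You cannot calculate your way out afterwards. The standard multiplier is 1 + 0.4(L/T)b^1.5, with L the body length, T the maximum thickness and b the fractional blockage. It adds about 8% for your fish, leaving most of the loss in place.

Here is how to redo the drawing.

1. Take the largest fish's area: A = π × 4.2 × 2.8 / 4 = 9.2 cm².
2. Set b = 0.02, since a fishway depends on absolute speeds. If your pump cannot manage that, stay under 0.05.
3. Round √(A/b) up to get the internal side. That gives 22 cm, or 14 cm for the fallback.
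4. Leave four body lengths between screens for bursting and recovering position. Your current three can cost a tenth or more.

If you build the smaller version, check it against a section near 2% using size-matched carp, separate calibrations, and identical increments and fatigue criteria. Another tight flume is no reference, since both may read equally low.

Film from overhead too. Be suspicious if tail amplitude plateaus while frequency rises, or if individuals vary widely. Repeated surging and retreating suggests too little width, while unusually fixed station holding suggests too little length.

The evidence covers few juvenile sizes, and 5% is not a proven safe threshold. Nor is it established that all confinement effects have gone at 2%.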